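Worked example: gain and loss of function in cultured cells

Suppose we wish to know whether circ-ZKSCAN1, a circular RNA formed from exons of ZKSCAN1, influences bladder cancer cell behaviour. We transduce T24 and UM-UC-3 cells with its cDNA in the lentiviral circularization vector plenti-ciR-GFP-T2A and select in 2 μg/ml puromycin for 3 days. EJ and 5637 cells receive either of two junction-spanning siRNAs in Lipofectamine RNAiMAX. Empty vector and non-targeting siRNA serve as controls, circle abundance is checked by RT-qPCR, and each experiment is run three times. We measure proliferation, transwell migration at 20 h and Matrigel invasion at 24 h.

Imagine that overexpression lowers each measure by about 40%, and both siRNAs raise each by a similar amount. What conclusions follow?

Let's imagine that the circle does nothing and ask what else could give this pattern. The obvious candidate is linear ZKSCAN1, which shares its exons. However, a junction-spanning siRNA matches the linear message over only about half its length at either site, making efficient cleavage unlikely. The vector may make some linear by-products, but it carries only the circularizing exons and cannot supply full-length ZKSCAN1. We would need both siRNAs to produce one artefact and the vector to produce its opposite, each across two cultures. That is much less likely than an effect of the circle. Measuring an exon outside the circle would check the parent message cheaply.

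Now we ask what a transwell counts, which is cells on the far side of a membrane. Slower growth could lower that count without changing movement. With a doubling time of roughly 24 hours, controls multiply about 1.8-fold in 20 hours, so a 40% deficit from growth alone would require almost complete arrest. Even a 40% lower growth rate gives only about 20 to 25% fewer cells over these assays. If the proliferation deficit accumulated over several days, or the upper chamber lacks serum, the contribution is smaller still. Growth may inflate the effect, but is unlikely to explain it.

The invasion count also depends on movement through the pores. Since migration and invasion change by similar amounts, we need no separate effect on matrix degradation to explain them.

We can reasonably conclude that circ-ZKSCAN1 restrains proliferation, migration and Matrigel invasion in these cultured bladder cancer cells, with the opposing gain and loss results supporting a causal role. The mechanism, and whether it suppresses tumours in vivo, remain open.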